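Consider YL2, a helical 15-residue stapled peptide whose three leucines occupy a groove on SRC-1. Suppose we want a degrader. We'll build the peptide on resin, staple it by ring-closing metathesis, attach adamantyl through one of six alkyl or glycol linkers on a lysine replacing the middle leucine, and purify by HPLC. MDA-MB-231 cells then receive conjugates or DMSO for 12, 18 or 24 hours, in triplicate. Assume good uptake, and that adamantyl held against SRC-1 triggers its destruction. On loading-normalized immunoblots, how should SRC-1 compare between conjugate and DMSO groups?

The tag can only work while the peptide holds it against SRC-1, so the issue is how much binding survives conjugation. A linker and adamantyl group might disturb the helix, but the staple supports it and lysine is a reasonable helix former, so that effect should be small.

The attachment position matters much more. The middle leucine is one of three that sit in the groove. Replacing it removes a central hydrophobic contact and points the linker into the protein. Losing a buried leucine costs roughly 2 to 4 kcal/mol, or about 30- to 1,000-fold in affinity, before any steric clash. For illustration, a peptide present at ten times its dissociation constant would fall from about 90% occupancy to between 25% and 1%, and the clash would lower that further. Adamantyl on a flexible tether is unlikely to restore the fit, and all six linkers share the defect.

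I would expect SRC-1 levels to be about the same as with DMSO at 12, 18 and 24 hours, despite good uptake. Keep all three leucines, move the attachment to a terminus or a solvent-facing position clear of the staple, and confirm binding before treating cells.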